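A marker earns the word "specific" only in the places where someone has looked. Cells elsewhere may share it, and their behaviour is then attributed to the target.

Consider fly drivers, genetic switches used to turn on a chosen gene in one tissue. Some listed as salivary-gland-specific kill every larva when coupled to a cell-death gene. The glands seem indispensable, but the drivers are probably active in vital organs as well.

Or consider a "brain" driver used to stimulate neurons. Flies sleep more and then less, as though one circuit were balancing its books. Yet blocking the driver in the nerve cord can remove just the second phase, which probably comes from cord neurons.

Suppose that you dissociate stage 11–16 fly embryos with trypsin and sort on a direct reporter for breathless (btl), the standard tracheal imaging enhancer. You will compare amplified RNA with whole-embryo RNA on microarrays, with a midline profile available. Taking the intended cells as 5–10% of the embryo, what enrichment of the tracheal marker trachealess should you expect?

Here again one label chooses the cells, and it will choose all that express it, whatever its name implies.

| Tool | Intended target | Also reached | Mistake |
|---|---|---|---|
| Gland driver | Salivary glands | Probably vital organs | Glands seem essential |
| Sleep driver | Brain | Nerve cord | Drop seems a rebound |
| btl reporter | Trachea | Other fluorescent tissues | Their genes seem tracheal |

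Arithmetic promises ten- to twentyfold enrichment, and the comparison warns of less. The actual size has to be learned: expect about twofold, although gating, array compression and trachealess expression elsewhere may contribute.

The btl enhancer is a poor sorting label because it marks amnioserosa, lateral ectoderm and endoderm in addition to trachea and midline. A midline control therefore cannot make the profile tracheal. Use another enhancer or two intersecting labels, and validate your choice by high-gain imaging at every stage and pilot qPCR for every labelled tissue. If enrichment stays modest, report "reporter-positive cells" and confirm candidates by staining.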